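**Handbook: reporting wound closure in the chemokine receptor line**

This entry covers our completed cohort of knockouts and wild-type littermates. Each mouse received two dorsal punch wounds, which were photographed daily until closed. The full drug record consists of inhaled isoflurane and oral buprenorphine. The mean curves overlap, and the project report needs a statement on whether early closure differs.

The usual analysis compares genotypes directly, which can mislead when bupivacaine has been injected at the wound. That drug can slow closure for days and hide a genotype gap even when all animals get it. This cohort received no local anaesthetic, so proceed normally.

1. Divide every area by that wound's day 0 area to get f(t), because starting sizes vary.
2. Average the two wounds within each mouse, because they are not independent.
3. Add up [f(t) + f(t+1)]/2 across the five intervals from day 0 to day 5, because closure day alone can miss an early delay.
4. Estimate the genotype difference with a confidence interval, because its width shows how large an effect remains possible.
5. If the interval includes zero, report that no early difference was detected. State the strain and analgesic, because either can influence healing.

No repeat with saline is needed. Findings on bupivacaine vary among labs, so if a future protocol introduces it, check its effect against saline in both genotypes then.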